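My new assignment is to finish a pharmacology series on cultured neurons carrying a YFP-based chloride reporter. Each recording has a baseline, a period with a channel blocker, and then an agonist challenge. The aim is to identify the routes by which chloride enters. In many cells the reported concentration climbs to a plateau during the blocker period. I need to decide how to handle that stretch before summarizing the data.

Such a plateau can develop because blocking one pathway depolarizes the neuron, which then gains chloride through others. Subtracting it as acidification could erase real physiology.

I will therefore reapply the blocker after lowering outside chloride to around 8 mM with gluconate, monitoring pH because that exchange can disturb it. An abolished climb argues for influx, whereas an intact one implicates pH or optics. I will also use gramicidin recordings to see whether the drug depolarizes cells and leaves them above chloride reversal. Evidence for this mechanism is thin, so I will check whether voltage clamp removes the plateau.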